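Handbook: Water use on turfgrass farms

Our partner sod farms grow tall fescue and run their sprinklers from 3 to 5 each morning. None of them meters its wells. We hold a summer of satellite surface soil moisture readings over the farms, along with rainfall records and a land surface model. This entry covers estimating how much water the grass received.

1. Simulate candidate amounts during the actual sprinkler hours. Pulses can leave modeled soil wetter than equal continuous watering, even averaged over whole days.
2. Select the amounts that best match observed moisture. An offset of 0.01 cm³/cm³ can shift estimates by 20% or more, so assuming constant application can add about half.
3. Simulate a known morning-watered season, then retrieve it under both schedules. Evidence is mixed across settings, so check yours.
4. Compare seasonal totals, because correlation can stay excellent despite a large overestimate.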